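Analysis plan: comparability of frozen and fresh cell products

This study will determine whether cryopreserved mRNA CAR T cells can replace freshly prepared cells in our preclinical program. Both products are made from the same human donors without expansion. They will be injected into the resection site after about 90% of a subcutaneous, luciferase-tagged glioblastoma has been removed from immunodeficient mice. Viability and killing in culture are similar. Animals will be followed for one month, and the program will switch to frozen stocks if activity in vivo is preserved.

**Primary endpoint.** We will analyze change from postoperative log bioluminescence, averaged over days 2, 4, 6, and 8. One-month remission will be secondary. Because unexpanded T cells alone may clear upwards of 80% of these tumors, matching remission rates could conceal complete loss of CAR function after freezing.

**Run-in.** That expectation is uncertain, and the early window is unverified for unexpanded products. Donor pilots will establish CAR duration, mock regression onset, and the endpoint's standard deviation, σ, before the window is locked. If mock regression overlaps CAR activity, we will consider five-day expansion of both products.

**Allocation.** Mice meeting a residual signal cutoff will be randomized to either product, correspondingly handled mock or irrelevant-CAR cells, or saline. Arms will contain about 16(σ/Δ)² + 1 mice, where Δ is the prespecified largest acceptable loss of activity, set well below the fresh product's advantage over mock.

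**Decision.** Each product must first outperform both of its T cell controls, adjusting for donor. We will switch only if the upper 95% confidence limit for frozen minus fresh is below Δ.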